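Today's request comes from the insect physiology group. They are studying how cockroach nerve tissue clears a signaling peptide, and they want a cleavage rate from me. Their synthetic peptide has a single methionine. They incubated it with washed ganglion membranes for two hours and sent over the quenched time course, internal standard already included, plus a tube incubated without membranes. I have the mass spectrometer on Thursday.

What should count as uncut? Any full-length chain should, including the methionine sulfoxide. If I overlook it, I could blame peptidases for losing something like half the peptide when it merely oxidized. The membranes may affect that chemistry, so their absence makes the control a poor estimate of it.

On Thursday I'll survey both ends of the time course, then collect parent and oxygen-added ions for every vial, watching for an earlier sulfoxide peak. Their combined area over the internal standard, scaled to time zero, is my survival curve. I'll fit a rate only if that declines.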